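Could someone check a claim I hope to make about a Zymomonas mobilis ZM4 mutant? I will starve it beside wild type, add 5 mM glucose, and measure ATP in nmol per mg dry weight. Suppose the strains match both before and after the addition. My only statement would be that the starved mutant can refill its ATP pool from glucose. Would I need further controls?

Best answer: Glucose yields ATP through glycolysis without ATP synthase, so it tests whether starved cells can make ATP by that route. This matters when choosing acid-pulse blanks. ZM4's F1 deletion is flat after acid yet also gives a weak fold rise with glucose, while its FO deletion responds to both. In those assays, every strain gets a glucose pulse and neither deletion is subtracted by default.

Your mutant isn't serving as a blank, and absolute ATP before and after glucose measures your claim directly. If the values match, write the sentence as planned.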